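An HIV immunologist would naturally assume that an antibody which never reaches half-inhibition does nothing useful for explaining a donor's plasma. From my reading, that can be wrong. Some antibodies plateau lower on many strains while sharing the plasma's target, and the 50% rule makes their reach look narrow.

Plant genomics offers a companion. Short regulatory reading frames get dismissed as protein fragments if they turn up fused to the neighboring coding sequence, although authentic regulators have fused splice forms too. In each case, a boundary drawn around the ideal specimen cuts off part of the real population.

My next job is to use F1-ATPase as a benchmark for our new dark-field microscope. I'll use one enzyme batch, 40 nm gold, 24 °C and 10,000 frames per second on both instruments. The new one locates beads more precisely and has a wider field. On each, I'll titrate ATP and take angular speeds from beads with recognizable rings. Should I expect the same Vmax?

“Recognizable” is a threshold, and whatever is real but below it drops out of the average. Blurred rotors are my low plateaus and fused regulators, and they may outnumber the rings. For F1, rings can be slower, possibly through drag on wide orbits. Either Vmax might be about 20% low, with Km and fit quality looking healthy.

The sharper instrument may also resolve rings that the old one blurs. I suspect it would read higher, but I can't be sure. I could mistake different sampling for an instrument fault, or shared bias for accuracy.

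I'll therefore select and time beads spectrally on both, since following angles through blurred tracks would lose turns. After removing pairs and jumps, I'll get forward and reverse power, F and R, from x + iy. Above the drift cutoff, I'll require sum(F − R)/sum(F + R) to reach 0.15 overall and 0.2 while spinning, tightening against each microscope's ATP-free control. Speeds will be the centers of Gaussians fitted to F − R, and I'll compare the Vmax values built from those.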